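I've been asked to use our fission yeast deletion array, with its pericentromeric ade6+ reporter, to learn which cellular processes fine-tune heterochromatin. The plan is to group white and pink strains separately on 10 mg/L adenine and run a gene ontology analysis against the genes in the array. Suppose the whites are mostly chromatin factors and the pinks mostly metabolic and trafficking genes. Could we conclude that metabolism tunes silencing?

The wrong background list can manufacture enrichment, but we're using the array itself, so I'm content there.

What bothers me is that a category is defined by a small change in something several steps removed from the process of interest. Any pathway acting on those intervening steps can supply members, and they will share annotations, so the artefact can look like coherent biology.

Making and storing red pigment are my intervening steps. Many deletions probably affect them with silencing intact, though that explanation is untested. I could get a convincing P value for metabolism and be describing pigmentation. Some pinks may be real, but this result wouldn't support the claim.

I'll build the gene list from growth without adenine. The two readouts are about equal for strong defects, whereas intermediate growth carries around four times the proportion of known silencing genes that pink does. I'll pin quadruplicates on adenine-free PMG and give them about five days at 32°C, until sir2Δ separates from wild type. Of four growth classes, the strong and intermediate ones go into the analysis, with no colour filter and no pinks added to enlarge the list.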